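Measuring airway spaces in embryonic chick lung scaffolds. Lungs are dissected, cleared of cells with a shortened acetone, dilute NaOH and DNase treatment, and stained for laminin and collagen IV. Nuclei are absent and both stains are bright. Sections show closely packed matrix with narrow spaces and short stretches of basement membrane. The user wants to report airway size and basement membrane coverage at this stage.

Reporting these values could pass off processing damage as developmental anatomy. Bright staining shows that the proteins remain, but they can remain in a scaffold that has caved in.

To diagnose this, stain native lungs of the same age. Open airways with unbroken outlines point to collapse during cell removal. Young matrix is probably too weak to support itself, so further reducing the alkali is unlikely to help.

To correct it, start with fresh lungs and crosslink before any solvent or lysis step. Agitate them for 5 minutes at room temperature in newly dissolved 5 mM EDC hydrochloride, a water-soluble carbodiimide, in 0.1 M MES, pH 4.7, without Tris or EDTA. Rinse well in ultrapure water and decellularize as before. Do not substitute an aldehyde, which would also fix cell contents.

This treatment rests on qualitative images of mouse pancreas and needs validating in chick lung. Vary EDC concentration and time, including a sample without it. Choose the mildest condition that matches native architecture while still losing nuclei, cytoplasm and E-cadherin, and only then measure the airways.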